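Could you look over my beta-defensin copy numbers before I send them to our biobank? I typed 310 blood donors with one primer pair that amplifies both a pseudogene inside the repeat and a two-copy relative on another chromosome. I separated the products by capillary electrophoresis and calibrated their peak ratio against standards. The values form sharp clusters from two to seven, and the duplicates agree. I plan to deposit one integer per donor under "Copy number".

A hasty deposit could list some four-copy donors as threes. Your paralog ratio test counts only copies that amplify, and a primer-site variant can hide one completely. Pseudogenes are especially prone to such variants. The affected donor lands neatly in the next cluster down on every run, so sharp clusters and matching duplicates show only precision.

1. Retype the donors, including those with the cleanest calls, by multiplex ligation-dependent probe amplification (MLPA). Alternatively, use about three ratio tests with non-overlapping primer sites and different reference loci, preferably targeting functional genes.
2. Subtract the independent count from your original count for each donor. Investigate any group at −1 before averaging.
3. Amplify those samples with primers outside the original sites, then clone and sequence. Check that variant clones fail in your assay while normal clones amplify.

If you must deposit now, head the column "Copies detected by single-locus paralog ratio test" and keep the observed integers. Add the footnote "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." A three then means three detected, with four not excluded.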